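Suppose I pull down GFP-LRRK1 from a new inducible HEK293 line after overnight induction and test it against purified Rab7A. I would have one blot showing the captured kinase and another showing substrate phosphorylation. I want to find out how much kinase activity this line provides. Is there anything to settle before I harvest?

A quick attempt with ordinary 1% Triton X-100 buffer could make a good cell line look like a poor source of enzyme. You would capture plenty of GFP-LRRK1, yet it would phosphorylate less Rab7A than the same amount prepared in 0.3% CHAPS or 1% digitonin. Protein recovery is similar with all three detergents, so a strong band cannot tell you that activity survived. Settle the buffer first: harvest into 0.3% (w/v) CHAPS with phosphatase inhibitors, and use Triton-free solutions all the way through to the reaction.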